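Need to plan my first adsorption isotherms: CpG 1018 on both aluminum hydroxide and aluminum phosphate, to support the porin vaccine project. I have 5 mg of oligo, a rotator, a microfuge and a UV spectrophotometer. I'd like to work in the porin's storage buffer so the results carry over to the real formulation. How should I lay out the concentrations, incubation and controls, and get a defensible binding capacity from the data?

I'd run the storage buffer alongside a reference of 10 mM MOPS with saline at pH 7, because its ingredients could dominate the result. Phosphate suppresses CpG binding to aluminum hydroxide, Triton absorbs at 260 nm, and LDAO around 0.05% may precipitate CpG and mimic binding, even in clear saline at pH 7. That loss doesn't occur in every system, so first confirm that CpG alone in your buffer survives incubation and spinning with at least 95% recovery against a detergent-free standard. If it doesn't, reduce or replace the detergent before running isotherms, keeping the porin soluble.

Use 250 µL of mixture per tube containing 0.5 mg Al/mL, resuspending the gel before each withdrawal. For hydroxide, try 0, 25, 50, 100, 200, 400 and 800 µg/mL CpG. For phosphate, which should bind little (suspect precipitation first if it seems to bind in LDAO), try 0, 10, 25, 50, 100 and 200. Duplicates in both buffers use about 2 mg, leaving enough for controls and a repeat.

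Rotate at room temperature, choosing the time from a pilot at 1, 4 and 24 hours. Spin at 12,000 g for 10 minutes and read A260, checking 320 nm for fines. Include gel-only blanks and gel-free standards treated identically, and check final pH.

Calculate bound CpG per mg aluminum by difference, plot it against free concentration, and fit a Langmuir curve by nonlinear regression with confidence intervals. Claim a capacity only if the top points plateau. Otherwise, halve the gel or, for weak binding, report the amount bound at your intended dose. Repeat on another day, then confirm that dose with porin present, with and without gel.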